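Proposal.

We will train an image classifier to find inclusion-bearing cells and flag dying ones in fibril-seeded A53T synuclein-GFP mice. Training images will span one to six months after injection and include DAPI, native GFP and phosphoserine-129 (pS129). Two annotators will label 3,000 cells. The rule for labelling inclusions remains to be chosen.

Review. A classifier inherits the omissions of its labelling rule, and rules based on a marker can omit the most disturbed cells. Among microglia that develop without the actin regulator Arp2/3, some of the most changed inexplicably lose much of the protein used to sort them.

Here, a small set of inclusions lacks pS129, for unknown reasons, often in pyknotic cells. Requiring it would teach the software to treat those deaths as background.

Have annotators mark bright, compact or flame-shaped GFP with pS129 concealed, then add pS129 and pyknosis as separate attributes. Keep the negatives in both training and test sets. Include GFAP and NeuN labels too, because astrocytes can dominate later images and greatly outlast neurons with inclusions.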